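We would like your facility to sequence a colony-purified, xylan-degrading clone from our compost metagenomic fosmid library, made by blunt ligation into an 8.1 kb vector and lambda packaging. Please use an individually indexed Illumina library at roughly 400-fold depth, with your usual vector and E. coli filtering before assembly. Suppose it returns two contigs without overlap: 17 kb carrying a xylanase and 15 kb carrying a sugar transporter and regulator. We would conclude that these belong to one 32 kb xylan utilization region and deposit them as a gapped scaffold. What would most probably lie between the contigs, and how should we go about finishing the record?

A fosmid is circular, so removing one vector should leave one continuous insert. Two contigs require a second break. At 400-fold depth, a random coverage gap is unlikely, and individual indexing and colony purification make a mixture less likely. A repeat could break the assembly, although I would then often expect shared sequence at the contig ends. Even two unrelated fragments ligated directly together should assemble across their junction.

That makes me suspect the filtering, which removes sequence wherever it lies. An E. coli insertion element could have hopped into the insert and then been filtered out. A 32 kb insert plus one vector is about 40 kb, so packaging allows that explanation.

But blunt ligation can also produce alternating vectors and inserts. With one vector each, these fragments would be only 25.1 and 23.1 kb, too short for efficient lambda packaging. Together with two vectors they total 48.2 kb, almost exactly a lambda genome, and a cos site reached too early in packaging can be passed uncut. Filtering that circle would leave precisely two nonoverlapping contigs. Their related functions are weak evidence of linkage, since sugar transporters and regulators are common in compost bacteria.

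My leading expectation is therefore that a second copy of the 8.1 kb vector lies between them, joining fragments that may come from different organisms. I am only moderately confident, but that is enough to withhold the scaffold.

I would first revisit the unfiltered reads, where this arrangement predicts vector junctions at all four contig ends and vector depth about twice that of the inserts. I would then confirm the structure with long reads of the intact fosmid. If vector separates the contigs, deposit them as two independent fragments from one chimeric clone, with no claim of a 32 kb region. Join them only if the reads show a continuous insert.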